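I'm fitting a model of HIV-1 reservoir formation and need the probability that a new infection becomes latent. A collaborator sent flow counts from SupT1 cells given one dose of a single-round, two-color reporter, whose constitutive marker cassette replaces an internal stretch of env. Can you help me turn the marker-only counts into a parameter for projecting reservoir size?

Request counts from an env-defective reporter with its cassette downstream of the second tat/rev coding exons, even at Nef's expense. The current insertion falls between the exons and can suppress Tat and Rev, inflating your parameter and the resulting projections. Ask for dose series with both constructs, because latency declines as inoculum increases. Compute marker-only cells over all marker-positive cells, and compare at matched total infection. Experience with this defect is uneven, so have your collaborator verify tat/rev RNA levels against the parent vector before you fit anything.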